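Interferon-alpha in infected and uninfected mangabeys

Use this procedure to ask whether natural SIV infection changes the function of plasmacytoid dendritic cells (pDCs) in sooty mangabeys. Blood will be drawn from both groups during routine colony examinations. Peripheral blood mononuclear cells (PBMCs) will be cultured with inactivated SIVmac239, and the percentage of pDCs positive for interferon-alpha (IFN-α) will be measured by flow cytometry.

1. Isolate and stimulate each sample as soon as it arrives. Do not collect the whole morning's tubes into one batch. A wait of just a few hours seems to make mangabey pDCs much less responsive, and although that rests on informal experience, avoiding it costs little.

2. Match and record handling times. If the infected animals are always bled first and their tubes wait longest, a handling effect could pass for an effect of infection.

3. Prepare an unstimulated well, a well with 3 µg/ml inactivated SIVmac239, and a well with 10 µM CL097. The first sets background, and the last is a TLR7 agonist that serves as the positive control.

4. Add brefeldin A to all wells at 10 µg/ml about 2 hours later. It is tempting to let the response build, but IFN-α mRNA in mangabey PBMCs is already up several hundredfold by then and returns to baseline overnight. The drug cannot trap protein that has left the cell. Adding it at 2 to 4 hours appears to reveal more responders than adding it later, though this has not been rigorously tested.

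5. Stain at 18 hours. As a rough guide, expect about 40% of mangabey pDCs to stain with the virus and a little over half with CL097.

6. If staining is weak, run an mRNA time course. A strong rise confirms induction but does not prove that protein is made.

7. Check both timings as well. Split draws from several animals in each group between immediate and 4-hour-delayed processing, and block each portion at 2, 4 or 8 hours. A precaution is helping if staining rises while background does not.

8. Keep the early block if fresh cells lose signal with a late one. If only the wait matters, use your customary block time and concentrate on speed. Report a group as deficient only if it stays weak across animals with prompt processing and the best block time.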